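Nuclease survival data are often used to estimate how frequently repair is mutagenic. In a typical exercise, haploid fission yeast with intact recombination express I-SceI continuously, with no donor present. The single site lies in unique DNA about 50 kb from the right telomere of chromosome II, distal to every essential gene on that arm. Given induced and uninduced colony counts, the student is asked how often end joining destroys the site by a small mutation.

The surviving fraction cannot supply that frequency. Cells can discard this tip, degrade roughly 20 kb inward and acquire a new end by recombination at a repeat, so nearly all may survive without any small mutation. Repeat the assay at an internal site with essential genes on both sides and no nearby flanking direct repeats, and confirm efficient cutting. Multiply survival, normalized to a no-site control, by the fraction of sequenced survivors carrying small target mutations. Because rescue is documented at few sites, check the original survivors by PCR extending tens of kilobases inward.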